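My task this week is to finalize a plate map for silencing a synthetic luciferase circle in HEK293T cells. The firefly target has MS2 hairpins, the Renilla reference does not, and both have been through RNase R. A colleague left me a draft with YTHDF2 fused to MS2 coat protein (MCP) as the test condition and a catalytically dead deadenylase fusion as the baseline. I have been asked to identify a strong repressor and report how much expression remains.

Output from a tethered circle tracks the protein's catalytic job poorly. CNOT7 can repress with its deadenylase activity disabled, and DCP1A can repress without a cap to act on, although its enzyme partner DCP2 need not.

That changes both halves of my map. The dead deadenylase cannot be my baseline, because dividing by a repressed sample would hide real effects. Flag-MCP takes that place. My lead candidates become CNOT7 and DCP1A, which should leave roughly a tenth of the signal or less. YTHDF2 might leave more than half, though that estimate is borrowed from plasmid-made circles. CNOT7 D40A goes in only to test dependence on catalysis.

I will plate 20,000 cells per well in 96-well format and transfect the following day with 75 ng of capped, tailed effector mRNA and 12.5 ng per circle. Two days later, I will report each firefly/Renilla ratio divided by the Flag-MCP ratio.

These expectations rest on one reporter system, so I need my own replicates, a target lacking hairpins, and steady raw Renilla.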